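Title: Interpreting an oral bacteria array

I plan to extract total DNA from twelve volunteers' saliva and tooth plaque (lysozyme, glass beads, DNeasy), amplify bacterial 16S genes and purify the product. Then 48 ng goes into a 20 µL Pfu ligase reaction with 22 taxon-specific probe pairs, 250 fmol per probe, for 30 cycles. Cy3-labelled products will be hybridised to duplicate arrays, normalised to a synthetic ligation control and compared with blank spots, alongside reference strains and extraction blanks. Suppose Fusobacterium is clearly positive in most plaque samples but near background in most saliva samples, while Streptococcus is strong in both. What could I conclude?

The ligase joins two probes only when they match side by side on a target, so each spot reports one taxon's sequence in your 16S product. Human DNA is plentiful in saliva, but to hide targets it would have to compete after PCR has greatly enriched them. Your 48 ng is overwhelmingly bacterial amplicon, and the strong salivary Streptococcus signal shows that ligation and hybridisation work.

Provided the controls behave, you could conclude that Fusobacterium makes up a larger share of the bacteria in plaque than in saliva in these volunteers, while Streptococcus is well represented in both. Near background means below or around the detection limit, so saliva may still contain some Fusobacterium.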